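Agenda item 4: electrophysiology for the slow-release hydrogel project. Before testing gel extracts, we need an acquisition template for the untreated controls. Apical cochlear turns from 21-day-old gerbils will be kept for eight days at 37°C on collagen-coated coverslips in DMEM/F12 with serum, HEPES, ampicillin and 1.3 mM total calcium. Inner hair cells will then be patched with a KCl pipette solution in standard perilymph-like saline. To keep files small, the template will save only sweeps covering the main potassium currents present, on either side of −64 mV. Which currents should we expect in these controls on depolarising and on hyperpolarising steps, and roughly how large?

At 21 days your gerbils are hearing, so freshly dissected inner hair cells should have the mature set of currents. Depolarisation would give a fast BK current and a slower delayed rectifier, together often exceeding 10 nA. Hyperpolarisation would give a small KCNQ current that is already open at rest and then deactivates. Using that description for your template assumes that maturity persists through eight days in a dish.

There is a good physical case that it will not. In the animal, standing transducer current, driven by the endocochlear potential and favoured by low endolymph calcium, keeps these cells depolarised and active. Your explants lose that potential and sound stimulation, while their bundles sit in 1.3 mM calcium, which reduces resting channel opening. Their nerve supply is also disrupted. Eight days at 37°C allows substantial channel turnover, so any mature feature requiring continued activity could fade even in a cell that looks healthy.

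Against this, serum provides some trophic support, and channels already installed may persist. But serum does not restore the missing electrical drive, and BK and KCNQ are both late additions to the cell's repertoire. I think a drift toward the pre-hearing pattern is more likely than full preservation. That would leave the delayed rectifier dominant and could bring back an inward rectifier, which activates on hyperpolarisation where KCNQ would relax away.

The other conditions concern me less. Ampicillin lacks the hair cell toxicity of aminoglycosides, and your KCl pipette and standard saline support all these currents. Poor survival would chiefly reduce your yield.

Expect immature-like controls: a slow delayed rectifier of roughly 2–5 nA near 0 mV, and an inward rectifier of roughly 0.1–0.4 nA near −120 mV, with BK and KCNQ much reduced. I am moderately confident of the pattern and less sure of the sizes and the inward rectifier. Save steps from −144 to +36 mV, about 200 ms long, without online leak subtraction.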